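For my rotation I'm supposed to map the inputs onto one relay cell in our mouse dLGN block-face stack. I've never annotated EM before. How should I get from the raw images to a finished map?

Trace the cell as a skeleton, mark every synapse onto it, and then classify the presynaptic profiles. Use your lab's software, or webKnossos if there is no standard. CATMAID is also good for connectivity, while VAST suits painting 3D shapes, which takes much longer. First check the voxel size and alignment, and have an experienced annotator show you a few dozen synapses.

Choose a central cell with a large soma and several thick primary dendrites, and get its identity confirmed. Relay dendrites lack the presynaptic vesicle clusters of interneurons. Trace outward from the soma, marking branch points and including the small appendages, which receive many retinal inputs. Label each ending as natural, uncertain or leaving the volume.

On a second pass, mark synapses wherever vesicles cluster against parallel membranes over at least two or three slices, even if the postsynaptic thickening is faint. Record coordinates, branch, bouton ID, class and confidence. Bouton IDs matter because one terminal can make several synapses.

Boutons with round vesicles and pale mitochondria are putatively retinal (RLP), often large and mostly proximal. Small ones with packed round vesicles and dark or no mitochondria (RSD) are mostly cortical and distal, though some come from the brainstem. Profiles with pleomorphic vesicles and symmetric contacts are inhibitory, either axonal (F1) or from interneuron dendrites (F2), but block-face images may not resolve these features.

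F2 profiles can also be large with pale mitochondria, inflating the retinal count. This may not hold in every stack, so check each pale or ambiguous bouton for incoming synapses. If it both makes and receives synapses, call it F2. Follow the rest toward their parent process, where an axon with pale mitochondria supports retinal origin and a dendrite means F2, and keep an unknown category.

Finish one dendrite first and have someone score it independently. Time it too, because a whole cell can carry thousands of synapses. If that won't fit your rotation, map all the retinal inputs and do the other classes on two or three complete dendrites.

Finally, proofread for missed branches, export to Python, and plot the skeleton with synapses coloured by class. Report counts, synapses per micrometre and path distances from the soma, noting truncated branches, since losing distal dendrites inflates the retinal share.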